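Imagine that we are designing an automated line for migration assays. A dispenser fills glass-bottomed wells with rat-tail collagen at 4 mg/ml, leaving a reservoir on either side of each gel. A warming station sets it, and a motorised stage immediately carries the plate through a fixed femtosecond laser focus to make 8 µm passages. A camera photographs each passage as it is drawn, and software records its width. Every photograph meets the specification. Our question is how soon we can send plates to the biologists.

Think about what that camera is seeing. The laser makes a bubble, and the bubble forces the fibres apart. At the moment of the photograph, gas is propping up the wall. Take the gas away from collagen that has only just set, and the passage closes. Our software could approve every well on a useless plate.

So the most valuable addition to this line is a humidified shelf between the warmer and the laser. Let the set gels spend about 24 hours there, fully hydrated. Notice where the shelf goes: the waiting has to come before the writing.

Now follow a plate through the corrected process. We treat its glass, and any PDMS, with aminosilane and then glutaraldehyde so the gel cannot easily pull away. We dispense, set and age the collagen. On an equally aged plate, we calibrate at each writing depth. With the optics fixed, dose goes as power over stage speed, so we slow the stage until hairline tracks give way to cavitation, and tune for a lasting width near 8 µm.

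Then we write, and we hold the plate until the bubbles have gone. Some vanish within a minute, while others take a couple of hours. Only now do we inspect, using confocal reflectance for the cross-section and half-micrometre fluorescent beads for continuity. Cells come last because they plug the route the beads must take. If passages are shut, we consult the casting timestamp before touching the pressure. The biologists therefore get their plates on the second day.

Could the shelf time be shorter? Possibly. The evidence is qualitative, and the idea that further crosslinking stiffens the walls remains unconfirmed. For a faster line, another collagen or much larger passages, you would run the same pattern across a range of gel ages and accept the earliest that reliably gives open, bead-carrying lumens without gas.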